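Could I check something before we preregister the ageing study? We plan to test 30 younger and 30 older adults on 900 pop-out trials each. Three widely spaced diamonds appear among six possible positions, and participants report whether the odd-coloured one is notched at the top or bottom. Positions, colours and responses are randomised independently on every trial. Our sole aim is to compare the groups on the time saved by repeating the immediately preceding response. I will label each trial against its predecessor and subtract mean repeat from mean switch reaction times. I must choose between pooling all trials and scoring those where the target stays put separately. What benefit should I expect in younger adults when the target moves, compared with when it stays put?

My first instinct is that repeating a response should save some time wherever the target appears. That would justify pooling, but it requires response repetition to be independent of location repetition.

Independent randomisation removes any useful prediction and prevents the two kinds of repetition from being confounded. It does not prevent them from interacting. Wide spacing limits crowding, but also makes a change of location unmistakable.

The interaction is what concerns me. Responding to a target tends to bind the response to its location and features. When the target stays put, retrieval of that episode helps a repeated response and hinders a switch. When it moves, repeating the response creates a partial mismatch, while changing both does not. A tendency to change response when the display changes pushes the same way. Could repeating the notch or colour preserve some benefit? Possibly, but I see no reason for that to reliably outweigh the mismatch.

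The weighting then matters. With six positions, about 900 ÷ 6 = 150 trials will be stays and 900 − 150 = 750 will be moves. Purely for illustration, a 50 ms benefit on stays and a 10 ms cost on moves would pool to (150 × 50 − 750 × 10) ÷ 900 = 0 ms. A pooled age difference could therefore reflect either a changed benefit or a changed cost.

Would separating them leave enough data? There would be about 150 ÷ 2 = 75 repeats and as many switches at the same location per person before exclusions. That seems workable for a group comparison, although individual scores will be noisy.

In younger adults, I expect a benefit of some tens of milliseconds when the target stays put, and approximately none, or a small cost, when it moves. I am fairly confident of that ordering and less sure of an actual reversal. I would preregister the stay-put benefit as the primary age comparison and report moved-target trials separately. My one precaution would be to check the comparison on log reaction times, since general slowing can inflate older adults' millisecond savings.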